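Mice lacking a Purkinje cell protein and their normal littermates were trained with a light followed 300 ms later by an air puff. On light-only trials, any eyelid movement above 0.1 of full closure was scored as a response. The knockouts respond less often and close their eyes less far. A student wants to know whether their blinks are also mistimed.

**Why could comparing average latencies mislead?** Small, randomly timed twitches also exceed 0.1. They make up more of the knockouts' detections, pulling onset and peak toward the middle of the search window.

**What should she plot?** She should plot amplitude against latency for each genotype, looking for scattered small movements and checking that amplitudes overlap.

**Which model should she fit?** For onset and peak separately, she should fit `latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`, using each trial's uncentered amplitude. She should show unadjusted estimates too, since adjustment can hide real effects.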